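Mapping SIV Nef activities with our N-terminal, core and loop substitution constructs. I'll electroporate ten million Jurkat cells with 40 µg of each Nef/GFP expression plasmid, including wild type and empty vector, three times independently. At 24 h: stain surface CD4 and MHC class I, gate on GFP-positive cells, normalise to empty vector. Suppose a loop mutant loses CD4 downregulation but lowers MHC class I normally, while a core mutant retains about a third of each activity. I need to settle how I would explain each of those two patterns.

Nef removes the two receptors by different routes. CD4 downregulation depends on the flexible C-terminal loop recruiting AP-2 for endocytosis, whereas MHC class I downregulation uses other Nef determinants and AP-1-dependent sorting. A substitution can therefore disable one activity and spare the other.

Could either pattern simply reflect less Nef protein? The GFP gate identifies transfected cells, but does not establish how much folded Nef they contain. For the loop mutant, normal MHC class I downregulation provides an internal control. That activity generally needs at least as much Nef as CD4 downregulation does, so poor expression would not explain losing only the CD4 effect.

The core mutant has no such control. Core substitutions can readily destabilise the fold, and a similar fall in two distinct activities is just what less functional protein could produce. Damage to a surface needed for both could look identical, and repeating the electroporation will not separate these explanations. I need a Nef immunoblot against a wild-type dilution series, adjusted for transfection efficiency, plus a wild-type plasmid titration to compare activity at matched protein levels. If equally scarce wild type performs similarly, abundance explains the defect. If the mutant remains weaker, it has a functional defect, which could still involve folding.

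I would explain the loop mutant as a true separation of function, consistent with impaired AP-2 recruitment. I would describe the core mutant as generally impaired, possibly through instability, and assign those residues no specific role until protein levels are known.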